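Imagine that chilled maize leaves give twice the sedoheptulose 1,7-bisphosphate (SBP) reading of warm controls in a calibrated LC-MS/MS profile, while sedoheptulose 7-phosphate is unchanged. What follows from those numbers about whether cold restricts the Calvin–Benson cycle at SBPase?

Rapidly cycling intermediates acquire label from ¹³CO₂. Yet much of maize's measured SBP can stay unlabelled while its neighbours label heavily, so the total can overstate what cycles.

Write active SBP as total × f, where f is the active fraction. The active change is then 2 × f_cold/f_warm. Calibration supplies neither fraction, and they need not match.

Therefore, analyse the profile with and without SBP, keeping conclusions that survive both. For the SBPase claim, measure how much SBP labels at each temperature, or mark the claim as unvalidated.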